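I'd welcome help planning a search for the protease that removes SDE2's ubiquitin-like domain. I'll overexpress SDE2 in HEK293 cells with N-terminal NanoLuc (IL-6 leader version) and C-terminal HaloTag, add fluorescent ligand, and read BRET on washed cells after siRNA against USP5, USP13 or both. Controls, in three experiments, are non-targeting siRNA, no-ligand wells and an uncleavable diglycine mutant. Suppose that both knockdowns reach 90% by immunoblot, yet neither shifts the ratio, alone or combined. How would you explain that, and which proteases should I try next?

The IL-6 leader is a secretion signal. At the N-terminus it will direct your fusion into the endoplasmic reticulum as it is translated, and from there towards the medium. USP5 and USP13 work in the cytosol and nucleus, so a membrane separates them from the reporter. Washing removes secreted protein, but leaves you reading mostly material still inside the secretory pathway.

An unchanged ratio is therefore expected whether or not either enzyme processes native SDE2. Redundancy or the remaining 10% of enzyme could hide an effect in a working assay, but even complete removal should make little difference here. Your diglycine mutant will be informative: I expect wild type to give about the same high BRET, meaning that there was little cleavage at that site to inhibit.

You might also wonder whether tags and overexpression distort processing. Their subtler effects are secondary to putting the substrate in the wrong compartment, and blotting endogenous SDE2 in your knockdown lysates would bypass all of these issues. Look for accumulation of the uncleaved precursor.

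I would not move to other proteases yet, because neither candidate has been tested fairly. Rebuild the reporter with leaderless NanoLuc, confirm nuclear or cytosolic localisation with the HaloTag ligand, and check that wild type is cleaved and gives lower BRET than the mutant. Then repeat USP5 and USP13, alone and together.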